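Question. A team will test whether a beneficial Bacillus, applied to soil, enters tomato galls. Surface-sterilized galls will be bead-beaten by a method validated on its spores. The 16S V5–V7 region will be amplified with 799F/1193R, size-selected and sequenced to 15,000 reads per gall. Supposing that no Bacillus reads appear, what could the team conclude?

Model answer. Failure to break spores is the obvious objection, but the lysis method is validated. The weakness lies in inferring absence from a limited number of draws on a mixture dominated by something else. Only draws from the relevant population count towards sensitivity.

Here, tomato organelle rRNA genes compete with bacterial ones. If just 1% of reads were bacterial, there would be 150, and a strain forming 0.2% of the community would usually be missed. A successful colonizer could be dismissed.

Little follows, then, without knowing the bacterial fraction. Laboratories obtain conflicting results: these primers with sizing can virtually clear host reads from poplar or olive while leaving tomato galls more than nine-tenths host. The team should measure this in a sequenced pilot. If host predominates, the first PCR should include non-extendable, 3′ C3-spacer oligos matching the rRNA genes of the organelles detected, and matching Bacillus and other bacteria poorly. Blocking both organelles can give roughly twentyfold enrichment, which they should verify on paired blocked and unblocked extracts before setting a detection limit.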